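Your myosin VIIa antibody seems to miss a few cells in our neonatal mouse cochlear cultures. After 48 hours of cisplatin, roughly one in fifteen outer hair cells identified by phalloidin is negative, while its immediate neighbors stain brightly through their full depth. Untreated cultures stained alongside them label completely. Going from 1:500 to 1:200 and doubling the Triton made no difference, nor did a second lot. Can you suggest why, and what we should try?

Most likely these are decapitated hair cells. In neonatal explants, cisplatin can leave the actin-rich bundle and cuticular plate at the surface with no cell body beneath, so phalloidin still registers a cell while the antibody has no body to label. Bright neighbors, complete control labeling and your troubleshooting all argue against an antibody or penetration problem.

The quickest check is to image your existing slides with 0.3 to 0.5 µm z-steps and follow about 20 negative positions down from the surface in orthogonal views, adding DAPI if needed. Avoid projections, which can place an orphaned bundle over a neighbor's body. I would expect one of three findings:

- A bundle or cuticular plate with no body or nucleus beneath it confirms decapitation, while a condensed or fragmented nucleus indicates a dying cell. Score both as lost.
- An actin ring or cross with no bundle or hair cell nucleus is a supporting cell scar, which is easily mistaken for a hair cell in projections. Score this as lost too, taking care not to count the deeper Deiters' cell nucleus.
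- An intact body with a normal nucleus suggests a stressed survivor with reduced myosin VIIa. This is less likely, and I would tally these separately.

For the next run, return to 1:500 and your original Triton concentration. If you do find unlabeled bodies, add a second hair cell marker such as parvalbumin, or POU4F3 for nuclei. Retained labeling in an intact cell would support selective loss of myosin VIIa. Include Sox2 if supporting cell nuclei are hard to distinguish.

If it remains ambiguous, fix sister cultures at 24, 48 and 72 hours and stain for cleaved caspase-3 or use TUNEL. The earlier point matters because caspase activation is transient, so a negative result at 48 hours does not establish that a cell is healthy.

For quantification, define intact survivors as bundles attached to a myosin VIIa-positive body with an intact nucleus. Report bundles without bodies and bodies without bundles separately, as the latter may be damaged but alive. Apply that rule blind across all groups, since at your one in fifteen, phalloidin alone would make 56% survival look like 60%.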